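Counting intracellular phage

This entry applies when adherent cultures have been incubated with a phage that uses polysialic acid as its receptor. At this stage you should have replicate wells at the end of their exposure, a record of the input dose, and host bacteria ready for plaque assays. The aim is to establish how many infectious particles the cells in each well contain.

1. Rinse, then incubate in fresh medium with 1 mg/mL polysialic acid three times, five minutes each, at 37 °C. Free receptor displaces surface phage, whereas acid can strip incompletely and hurt cells, and proteases spare some phage.
2. Wash five times with PBS, harvest, and wash twice more, because released phage remains infectious.
3. Titer lysed cells and identically handled unlysed cells. The latter reveal what stayed outside.
4. Subtract unlysed from lysed. Unless the unlysed titer is comparatively small, the difference is unreliable, so repeat with more competition.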